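A ligand sits flipped in a modelled receptor pocket, so software checking it against the crystal structure rejects the model. That very model can be the best for drug screening, possibly because its pocket fits other chemical families.

A premature stop codon gets a gene struck off the suspects in a heat-sensitive cell line, since the search expects a subtly weakened protein. Yet losing a protein needed only in the heat produces the same symptom. Both screens confuse being atypical with being wrong.

**Exercise**

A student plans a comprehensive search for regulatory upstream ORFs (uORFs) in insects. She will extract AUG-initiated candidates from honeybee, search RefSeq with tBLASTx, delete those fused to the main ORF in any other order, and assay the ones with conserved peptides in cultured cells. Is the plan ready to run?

**Solution**

The deletion step is absolute and precedes any functional test, so any real class that violates it will be lost wholesale. Regulators with occasional fused isoforms could go the way of the flipped ligand and the stop codon, dismissed as annotation errors.

Plant regulatory uORFs can show fusion in about a quarter of homologues, across distant lineages. Whether insect ones do needs checking first. She should calculate fused fractions for known insect regulators, using at least ten transcripts each, and see whether the plant cutoff of 0.3 retains them. She should then replace outright deletion with a cutoff that does, keeping candidates just below it as unresolved and worth assaying.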